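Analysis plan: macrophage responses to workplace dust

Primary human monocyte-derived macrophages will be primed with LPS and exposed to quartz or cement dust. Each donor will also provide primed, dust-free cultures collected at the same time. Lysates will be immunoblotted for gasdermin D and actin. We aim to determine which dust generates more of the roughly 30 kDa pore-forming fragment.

Different gasdermin D fragments can migrate almost together and react with the same antibodies, so size and antibody agreement cannot establish identity. Evidence for such a doublet is slim and comes from THP-1 cells infected with mycobacteria. We will check whether dust produces one in primary cells.

Macrophages from each donor will provide a reference, starting with 100 ng/mL LPS for four hours followed by 20 µM nigericin for 30 minutes. After confirming cleavage, we will run it with that donor's samples on a 12% Bis-Tris gel at 20 µg per lane, using unsaturated images that distinguish bands 1–2 kDa apart. Uncertain matches will be retested by combining sample and reference.

The endpoint will use only the band sharing the reference position, because including an equally strong neighbor would double a dust's apparent signal. We will calculate (exposed band/actin)/(dust-free band/actin), omitting the denominator when the control is at background. Additional bands will be measured separately and left unassigned. If one sharp, aligned band appears, standard densitometry will suffice. Conclusions will concern cleavage, since co-migration does not prove pore formation.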